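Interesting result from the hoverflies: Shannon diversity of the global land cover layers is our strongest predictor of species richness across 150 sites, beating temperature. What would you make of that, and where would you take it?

It's plausible, but I'd check what the index is measuring before calling it a habitat diversity effect. Hoverflies should benefit from mixed landscapes, since adults need flowers while larvae variously need aphids, dead wood or wet places. However, if your layers are the EarthEnv consensus percentages, they blend several source maps, so high Shannon diversity can mean either a real mosaic or disagreement about uniform vegetation. Disagreement is often high in scrub, wetland and mountains, which may have rich faunas for their own reasons.

The most useful next step is to recalculate the index from an independent, finer map, such as ESA WorldCover at 10 m or a good national one. Try radii of 250 m, 500 m, 1 km and 2 km, and look at aerial images of the ten highest and ten lowest scoring sites. If the finer index predicts as well or better, you have good support for heterogeneity. If only the original works, suspect map disagreement or something associated with it, such as rugged terrain.

I'd then test whether it really beats temperature. Standardise richness by sample coverage if effort varied, allow temperature a curved response, and add elevation range and total semi-natural cover. That last variable matters because, in farmland, greater diversity often just means more usable habitat. Compare models with and without Shannon diversity across about five spatial folds. Temperature may also rank low simply because your sites span little of it.

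If the effect holds, split the species by larval feeding guild. Mixed landscapes might add guilds, with saproxylic species following woodland and aquatic ones following wet ground, or they might support more species within each guild. Comparing Shannon diversity with edge density would help distinguish habitat variety from its arrangement. That would give you a paper about mechanism, and a good follow-up would be to sample pairs of sites with similar climate and habitat amount but contrasting diversity.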